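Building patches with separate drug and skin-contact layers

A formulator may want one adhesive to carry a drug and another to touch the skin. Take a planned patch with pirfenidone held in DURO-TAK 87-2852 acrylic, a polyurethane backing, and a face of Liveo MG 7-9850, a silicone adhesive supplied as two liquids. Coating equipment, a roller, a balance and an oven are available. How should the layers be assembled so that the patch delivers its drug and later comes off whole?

The usual approach is to finish each layer separately and press them together. With these materials, that bond is too weak, and peeling leaves the silicone behind. The silicone must be cured on the acrylic, in a sufficiently thick layer.

1. Cast the drug matrix evenly on paper-supported polyurethane. Dry it for 1 hour at 80 °C in a solvent-safe oven, aiming for less than 1% residual solvent, the working limit for good curing at pilot scale.
2. Mix the silicone 1:1, degas it, and knife-coat the cooled matrix within 30 minutes.
3. Apply 15–20 mg/cm², calibrated from the weight difference between coated and uncoated discs of known area. At 10 mg/cm² or below, this process still gives detachment. Doubling from 10 to 20 has little effect on pirfenidone release.
4. Cure for 20 minutes at 80 °C.
5. Roll on a low-density polyethylene release liner and cut.

Before a full batch, prepare pressed and liquid-coated strips at about 10 and 20 mg/cm² from one matrix sheet. Peel them from a glove and inspect for residue. Where pressed strips fail, use liquid coating, and where thin coats also fail, use the thicker one. Should pressed strips hold, confirm on excised skin before keeping that process.

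If even thick coats smear, cure the same mix equally thickly on inert film. A poor cure there calls for correcting the mixing or heating. A good cure implicates the matrix, and longer drying is the first thing to try.

A reader may wonder, "What makes it stick, and would the recipe change if we found out?" Wetting of the acrylic by the liquid is one candidate, and heating the layers in contact is another, but neither is proven. The recipe works under either explanation. Cure the silicone in place above 10 mg/cm², and start the batch when the strips come away clean.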